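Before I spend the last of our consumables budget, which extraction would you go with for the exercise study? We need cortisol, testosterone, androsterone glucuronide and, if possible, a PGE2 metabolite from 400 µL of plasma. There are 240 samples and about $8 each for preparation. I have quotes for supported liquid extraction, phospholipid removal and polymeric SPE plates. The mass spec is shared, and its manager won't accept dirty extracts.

I'd buy 30 mg polymeric SPE plates (HLB type). Supported liquid extraction recovers the glucuronide poorly with standard solvents, and phospholipid removal leaves salts behind. Allow four plates to cover calibrators, QCs and development within your $1,920.

1. Equilibrate plasma with labeled standards. To help free bound analytes, digest with 8 µL each of 20 mg/mL proteinase K and 0.25 M CaCl2 (37 °C, 15 minutes).
2. Precipitate with 200 µL of 0.1 M ZnSO4 and 400 µL of cold methanol, since SPE alone can leave column-fouling protein. Spin and dilute the supernatant with water to 25% methanol.
3. Load onto conditioned wells and wash with 1 mL each of water and 15% methanol.
4. Elute twice with 400 µL of 90:10 acetonitrile/methanol, which limits phospholipid elution.
5. Dry and reconstitute in 80 µL of 30% methanol.

Before ordering, request a trial plate, check recovery with and without digestion, and show the manager a phospholipid trace (m/z 184). If it's dirty, try mixed-mode anion exchange, rechecking glucuronide recovery. Keep the PGE2 metabolite optional, since it's scarce, unstable and may need its own assay.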